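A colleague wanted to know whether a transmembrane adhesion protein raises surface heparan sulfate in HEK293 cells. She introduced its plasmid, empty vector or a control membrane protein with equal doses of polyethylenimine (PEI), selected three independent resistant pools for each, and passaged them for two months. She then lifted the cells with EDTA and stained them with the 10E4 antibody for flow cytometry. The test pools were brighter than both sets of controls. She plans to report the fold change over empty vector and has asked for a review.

Her comparison is appropriate. PEI complicates this measurement when cells are stained soon after transient transfection. It binds heparan sulfate proteoglycans and promotes their internalization, so a protein that merely slows the loss can look brighter than every control, even at matched doses. In that setting, one needs untreated cells and a second delivery reagent, verified not to lower staining, to tell protection from a true increase.

These pools, however, have been growing for two months since they met PEI. The cells have divided many times and replaced their surface proteoglycans many times over. The controls have no acute depletion for the test protein to counteract, so she has no reason to rebuild the pools with another reagent. She can finish the analysis in the ordinary way.

1. Confirm from the records that the pools were harvested together at similar density and stained with the same cell number and antibody concentration. EDTA was a good choice, because trypsin cleaves surface proteoglycans.
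2. Confirm that the test and control proteins are still present at the surface, since drug resistance does not guarantee expression.
3. Gate on live single cells, using the same criteria for all samples.
4. Subtract the median fluorescence of each pool's background staining control from its 10E4 median.
5. For each independently made set of pools, calculate R = test / empty vector from the corrected medians. Calculate the same ratio for the control membrane protein.
6. Average log(R) across the sets, calculate a confidence interval, and convert both back to fold changes. Repeated tubes from one pool do not count as independent replicates.

If the interval lies above one and the control protein shows no comparable rise, she can report that stable expression increases surface heparan sulfate staining in these cells.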